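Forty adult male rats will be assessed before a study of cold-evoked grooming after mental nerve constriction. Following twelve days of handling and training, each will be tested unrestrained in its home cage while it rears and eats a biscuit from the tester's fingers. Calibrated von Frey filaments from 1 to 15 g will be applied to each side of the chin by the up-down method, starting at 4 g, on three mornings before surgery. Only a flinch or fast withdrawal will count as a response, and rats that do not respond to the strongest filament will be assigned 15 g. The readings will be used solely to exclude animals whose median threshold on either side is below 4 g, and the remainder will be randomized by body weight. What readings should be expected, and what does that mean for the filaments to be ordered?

These rats will be uninjured, thoroughly accustomed to the tester and occupied with food. Eating tends to suppress withdrawal, and only a flinch or fast retreat will count. Although the chin detects very light touch, detection is not what is being scored, and a rearing animal can yield slightly to a filament without flinching. Many rats, probably most, should therefore climb from 4 g to the strongest filament without responding and be assigned 15 g. That value would mean only that their threshold was not reached.

Such a ceiling would be a serious problem if the readings were baselines for measuring a postoperative fall, because the true starting values would be unknown. It would also undermine any attempt to balance groups by sensitivity. Neither use is planned. The study's outcome is cold-evoked grooming, allocation is by body weight, and the filaments only determine whether an animal falls below 4 g. A rat with a threshold of 16 g and one with a threshold of 40 g are both retained.

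Could the biscuit hide an unusually sensitive animal? It might mask a borderline one, so passing shows only that the rat tolerates light force under these conditions. A markedly sensitive rat should still flinch, and stronger filaments would do nothing to find one that did not. The opposite error, excluding a normal rat for a startle or a chewing movement, is limited by twelve days of training, the strict response criterion and the median of three mornings.

The range matters most near the cutoff. Testing begins at 4 g, with filaments available down to 1 g and up to 15 g, so thresholds on either side can be bracketed. Heavier filaments would tend to push the head aside and could make the rats wary of feeding, without changing any exclusion.

Readings should cluster at or near 15 g, with few animals excluded, although the exact share at the ceiling is hard to predict. The planned 1 to 15 g set is the one to order.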